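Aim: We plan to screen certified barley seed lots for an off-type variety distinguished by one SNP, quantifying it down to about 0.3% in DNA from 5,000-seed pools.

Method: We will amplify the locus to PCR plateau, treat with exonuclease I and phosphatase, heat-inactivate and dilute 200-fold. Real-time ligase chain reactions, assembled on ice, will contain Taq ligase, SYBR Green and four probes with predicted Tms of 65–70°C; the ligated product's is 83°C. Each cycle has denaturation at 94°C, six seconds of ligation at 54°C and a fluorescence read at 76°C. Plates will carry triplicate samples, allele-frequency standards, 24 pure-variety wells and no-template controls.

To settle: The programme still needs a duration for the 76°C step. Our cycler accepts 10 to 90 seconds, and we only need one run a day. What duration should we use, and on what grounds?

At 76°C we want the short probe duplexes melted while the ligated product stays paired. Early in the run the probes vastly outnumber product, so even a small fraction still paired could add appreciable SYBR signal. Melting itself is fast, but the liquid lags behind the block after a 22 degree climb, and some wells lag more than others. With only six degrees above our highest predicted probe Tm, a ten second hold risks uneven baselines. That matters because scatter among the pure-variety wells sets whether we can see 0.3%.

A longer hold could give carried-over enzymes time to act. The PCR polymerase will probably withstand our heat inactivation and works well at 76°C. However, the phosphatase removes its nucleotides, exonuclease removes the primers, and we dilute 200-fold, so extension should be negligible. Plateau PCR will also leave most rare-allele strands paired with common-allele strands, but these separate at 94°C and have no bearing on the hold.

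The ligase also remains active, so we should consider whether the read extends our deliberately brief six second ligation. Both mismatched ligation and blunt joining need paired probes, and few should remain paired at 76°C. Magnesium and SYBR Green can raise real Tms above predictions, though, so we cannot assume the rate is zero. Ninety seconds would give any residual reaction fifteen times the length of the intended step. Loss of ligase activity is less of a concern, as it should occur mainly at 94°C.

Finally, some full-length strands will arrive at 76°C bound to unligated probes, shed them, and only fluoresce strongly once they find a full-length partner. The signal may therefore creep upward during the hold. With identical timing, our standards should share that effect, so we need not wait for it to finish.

What, then, would each extra second cost if even a little ligation continues? A probe need only pair briefly to be joined for good, and each wrongly joined product is a perfect template in every later cycle. At 0.3% we have over 300 normal copies for each off-type copy, so a small error rate could bring the pure-variety wells up early enough to hide our lowest standard. Calibration cannot restore that separation. A steady remainder of probe fluorescence, by contrast, is subtracted as baseline, and small volumes should settle within seconds. The risk that gets amplified deserves more weight, however much time we have for the run.

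We will use the shortest hold that reads reliably, starting at ten seconds, because the read may act as a second ligation step. On the first plate we will confirm that baselines are even and that the 0.3% standard separates from the 24 pure-variety wells. Only if the readings are erratic will we add a few seconds, and then we will keep that timing for every plate.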